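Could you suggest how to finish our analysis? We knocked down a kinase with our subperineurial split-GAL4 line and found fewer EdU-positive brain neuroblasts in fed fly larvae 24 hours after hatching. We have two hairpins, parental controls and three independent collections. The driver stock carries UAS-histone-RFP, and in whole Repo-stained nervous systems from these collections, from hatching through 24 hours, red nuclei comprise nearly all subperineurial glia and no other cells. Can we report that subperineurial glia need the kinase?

Yes, provided the reduction holds up in the ordinary analysis. Assigning a phenotype to a subtype goes wrong when a driver reaches additional cells at the age and in the region tested. That happens with moody-GAL4, which also labels a sizable share of neuropil glia in the early larval brain. Your red nuclei already show that expression in the nervous system is confined to the intended cells under your experimental conditions, so you can proceed without further crosses.

1. Hide the genotypes and score the fraction of neuroblasts that are EdU-positive in each brain.
2. Treat each larva as one observation, combining its hemispheres if you imaged both.
3. Compare each knockdown with the driver-only control and its own hairpin-only control, including collection as a blocking factor.
4. Plot the individual larvae and report the differences with confidence intervals.

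If both hairpins lower the fraction relative to their controls, state that the kinase is required in subperineurial glia for normal neuroblast reactivation in the brain at this stage.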